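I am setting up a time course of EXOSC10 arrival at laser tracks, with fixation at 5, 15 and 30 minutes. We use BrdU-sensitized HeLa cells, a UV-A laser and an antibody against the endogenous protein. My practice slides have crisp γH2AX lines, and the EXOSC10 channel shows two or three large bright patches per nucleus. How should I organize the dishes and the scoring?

Those patches are almost certainly nucleoli. With so much EXOSC10 held there, tracks are hard to see, and you could mistake poor visibility for late arrival.

Build a release step into the schedule by putting each dish into 40 nM actinomycin D exactly one hour before its turn at the laser. Stagger the additions, and supplement any replacement medium too. By suppressing RNA polymerase I, this moves EXOSC10 out into the nucleoplasm and makes tracks stand out. Check the dilution carefully, since a dose high enough to block polymerase II weakens the recruitment you are timing.

Before the full series, stain a drug-only dish to verify that the patches fade and to assess background γH2AX. Irradiate an untreated dish for reference as well.

Keep the 30 minute point, when stripes are known to be visible. At each time, report the percentage of γH2AX tracks positive for EXOSC10, from 20–30 cells per preparation in three experiments. Describe the curve as that of pretreated cells, because enlarging the available pool may alter the kinetics.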